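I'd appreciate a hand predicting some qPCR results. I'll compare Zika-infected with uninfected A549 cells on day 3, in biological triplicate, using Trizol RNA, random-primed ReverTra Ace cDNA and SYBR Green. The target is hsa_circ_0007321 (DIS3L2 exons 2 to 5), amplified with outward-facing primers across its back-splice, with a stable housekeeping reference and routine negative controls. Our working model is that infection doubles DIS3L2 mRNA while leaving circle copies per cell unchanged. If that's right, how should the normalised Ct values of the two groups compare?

Let's start with what our primers can copy. On linear DIS3L2 mRNA they point away from each other, so they give no exponential product. Once exon 5 is joined back to exon 2, they face each other across the junction. Trizol recovers the circle, and random priming copies it without needing a poly(A) tail, so our signal should follow the number of back-splice junctions.

Could the extra linear message leak into that signal? Template switching during reverse transcription or mispriming can occasionally produce a misleading product, and we have no RNase R step to remove linear RNA. But let's size that up. If linear RNA supplied as much as 5% of our baseline signal, doubling it would move Ct by only about 0.07 cycles. To get even half a cycle, it would have to supply roughly 40%, which is unlikely with working divergent primers. A single melt peak and a product of the expected size and junction sequence would support the assay's specificity.

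We might also wonder about reverse transcriptase travelling around the circle more than once and making several junction copies. That can inflate an absolute count, but we have the same circle and enzyme in both groups, so the factor should cancel. Likewise, infection may leave us fewer cells by day 3 and shift the raw Ct values, but our stable reference corrects for differences in input.

So, if the model is right, we expect essentially the same normalised Ct in infected and uninfected cells. That means a ΔΔCt near zero and a fold change near one, with scatter of roughly a few tenths of a cycle. The doubling of DIS3L2 mRNA would appear only in a separate linear assay, using primers outside exons 2 to 5, where the infected samples should have a normalised Ct about one cycle lower.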